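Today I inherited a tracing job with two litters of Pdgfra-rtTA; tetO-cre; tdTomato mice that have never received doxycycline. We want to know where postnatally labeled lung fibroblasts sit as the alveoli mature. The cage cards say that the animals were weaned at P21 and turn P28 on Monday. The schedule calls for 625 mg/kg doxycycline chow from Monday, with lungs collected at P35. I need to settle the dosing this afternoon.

These mice will be a week past weaning when dosing starts, so they will eat the medicated food themselves. If they were newborns, I would inject each pup, because a nursing dam's milk probably carries too little doxycycline. Milk plays no part here, and I can follow the schedule as written.

I will replace all their food on Monday, confirm that they are eating, and collect at P35. As usual, I will keep some littermates of the same genotype undosed and count the fraction of PDGFRα-positive cells carrying tdTomato.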